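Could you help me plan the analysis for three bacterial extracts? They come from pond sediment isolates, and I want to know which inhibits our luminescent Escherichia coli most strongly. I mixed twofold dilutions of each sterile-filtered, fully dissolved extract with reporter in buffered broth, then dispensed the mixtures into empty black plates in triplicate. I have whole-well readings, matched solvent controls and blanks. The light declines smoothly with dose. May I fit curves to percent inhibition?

Yes, ordinary dose-response curves suit these data.

Total light becomes misleading when an antibiotic must travel from a colony through reporter-seeded agar, leaving bright survivors at the wall. Living colonies can also dim a reporter by competition. Screens of that kind need the reporter in broth, a reading at 24 to 48 hours, and a cutoff at instrument background. Your wells contain dissolved, cell-free extract mixed through liquid, so there is neither a gel to cross nor a competitor. Partial inhibition is therefore informative.

For each well, calculate percent inhibition as 100 × [1 − (sample − blank mean)/(solvent control mean − blank mean)]. Plot this against log concentration, fit a four-parameter logistic curve, and report the concentration that halves the light, with its confidence interval. Check that your dilutions bracket that value, and repeat with fresh cultures on separate days.

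The extract with the lowest value is the strongest inhibitor of light output. If you also want to claim killing, plate samples for viable counts.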